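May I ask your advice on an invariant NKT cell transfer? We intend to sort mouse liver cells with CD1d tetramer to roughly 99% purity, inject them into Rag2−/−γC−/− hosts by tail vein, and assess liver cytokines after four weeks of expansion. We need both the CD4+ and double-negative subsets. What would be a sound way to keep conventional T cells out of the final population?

Any depletion broad enough to catch your contaminants will probably also target some of your graft, which then has weeks to grow. Under those circumstances, sharing a target doesn't always translate into an enduring loss.

CD4 is the shared molecule here. Rejecting antibodies on that ground might cost you a workable cleanup, leaving stray conventional cells to multiply and contribute cytokines that you would ascribe to NKT cells.

With lung MAIT grafts in these same hosts, brief early anti-CD4 plus anti-CD8 clears conventional T cells while largely preserving eventual MAIT frequency and the CD4+, CD8+ and double-negative split. Since the reason is unknown, I can only suspect that liver NKT cells might do likewise.

Test it in a pilot. Record the input subsets, give half the recipients 0.1 mg of each antibody intraperitoneally on days 2 and 5, and leave the rest untreated. At four weeks, count tetramer-negative T cells and both NKT subsets, staining CD4 with a non-competing clone. Adopt the course if the contaminants disappear while NKT numbers and proportions stay close to those of untreated hosts.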